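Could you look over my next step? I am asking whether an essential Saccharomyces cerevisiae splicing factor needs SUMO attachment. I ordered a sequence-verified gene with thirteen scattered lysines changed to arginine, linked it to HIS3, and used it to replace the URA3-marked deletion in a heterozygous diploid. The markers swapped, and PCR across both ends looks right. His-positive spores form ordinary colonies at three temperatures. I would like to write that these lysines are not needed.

First find out whether those spores still have thirteen arginine substitutions. During integration, the intact homolog can serve as a template that restores lysine codons, with no effect on your markers or PCR bands. Even one restored lysine might accept SUMO and hide a defect. How often sites revert is poorly known.

1. Take haploids from several separate transformants, amplify the whole gene from their genomic DNA, and sequence through every changed codon. Double peaks suggest that a wild-type copy is also present.
2. Confirm that tetrads give four living spores, two of them His-positive. If His-positive spores die, sequence their parent's integrated allele.
3. Count any restored lysine as untested. If restoration keeps happening, supply the full mutant gene under its own promoter on a centromeric plasmid. Sporulate the deletion diploid carrying it, choose spores with the deletion and the plasmid, and resequence. Use the same vector with the wild-type gene as your control.

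Then check that SUMO attachment fell, and limit your claim to the confirmed lysines and conditions tested.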